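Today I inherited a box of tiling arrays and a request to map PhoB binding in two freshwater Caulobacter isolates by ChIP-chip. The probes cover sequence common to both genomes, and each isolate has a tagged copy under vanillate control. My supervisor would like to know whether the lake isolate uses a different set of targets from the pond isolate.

Ordinarily I would match protein levels and hybridize one condition each, but that ignores phosphorylation, which may vary some fivefold and mask targets in whichever isolate has more or less. Instead, I will run both at low and fourfold higher vanillate, measuring the phosphorylated share on Phos-tag gels throughout. With those values beside me, I will compare each locus's enrichment across doses, promoters separately from the rest, since counting peaks cannot measure activity. Binding in each isolate at either dose means shared. Labs report mixed outcomes, so I will test PhoB's behavior in a kinase mutant.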